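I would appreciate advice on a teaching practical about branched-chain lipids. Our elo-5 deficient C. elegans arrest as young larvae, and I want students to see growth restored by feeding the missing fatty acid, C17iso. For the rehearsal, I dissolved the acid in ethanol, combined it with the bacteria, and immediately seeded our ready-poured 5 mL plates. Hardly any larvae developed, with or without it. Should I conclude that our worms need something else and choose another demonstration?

Many people would next add more acid or buy its more soluble sodium salt. I would first change to C17iso methyl ester. A free fatty acid combined with bacteria at the last moment can fail even when it is just what the animals lack, possibly because it crosses membranes less readily. The salt yields the same species in buffer and may do no better. Your rehearsal therefore has not shown that the worms need something else.

Prepare the high-purity ester at 100 mM in ethanol and aim for 100 µM, a workable dose for this lipid. Base the amount on the whole plate: 100 µM × 5 mL ÷ 100 mM gives 5 µL. Using the lawn's volume would badly underdose the worms. Stir that amount into the food, seed at once, and give control lawns 5 µL of ethanol. Then compare the fractions growing past the arrest.

The ester's advantage is not established for every lipid or strain, so include equally dosed acid plates in your next rehearsal. If neither works, titrate the ester and measure C17iso in washed animals before abandoning the demonstration.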